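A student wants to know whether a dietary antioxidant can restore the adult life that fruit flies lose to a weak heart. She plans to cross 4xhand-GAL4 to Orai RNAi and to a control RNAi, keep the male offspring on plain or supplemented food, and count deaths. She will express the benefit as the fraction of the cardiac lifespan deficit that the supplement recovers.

**1. Why would her denominator be wrong?**

Orai knockdown with this driver also blisters and tears wings, probably because hand is expressed in the wing hearts, which pump hemolymph through them. Damaged flies may stick to food and die early, whereas controls have sound wings. Expect the apparent cardiac deficit to be roughly 2.5 times too large. A supplement that merely made food less sticky might even look protective.

**2. How should she obtain it instead?**

On eclosion day, she should cut both wings near the hinge from every fly on both diets, including controls and normal-looking knockdowns, under equally brief CO₂. Each group needs at least three cohorts of about 30, kept up to ten per vial at 25 °C and scored and transferred every three days. For each cohort and diet, the deficit is the wingless control Kaplan–Meier median minus the wingless knockdown median.

**3. How can she check it?**

She should repeat the knockdown with tinC-GAL4, which spares wings, and look for a similar deficit. The inflation estimate rests on little evidence, so she should also run winged groups to measure it herself.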